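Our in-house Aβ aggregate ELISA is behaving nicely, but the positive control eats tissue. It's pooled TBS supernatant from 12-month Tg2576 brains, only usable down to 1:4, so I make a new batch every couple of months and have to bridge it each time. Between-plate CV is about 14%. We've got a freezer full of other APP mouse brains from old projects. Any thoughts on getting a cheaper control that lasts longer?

I'd use your freezer brains to make one large, much stronger pool. Tg2576 mice are still early in deposition at 12 months, so old, plaque-rich brains may tolerate far greater dilution. Favour diffuse deposits over high total Aβ, since they probably disperse during homogenisation while dense cores mostly pellet.

1. Screen a few of the oldest unfixed brains, ideally a diffuse-plaque line such as Uppsala-Swedish, alongside aged Tg2576, APP23, APP/PS1 or 5xFAD. Avoid antibody-treated animals and Aβ mutations within your antibodies' epitopes.
2. Bead-homogenise at 1:5 in TBS and spin at 16,000 g for an hour at 4 °C, as ultracentrifugation removes large aggregates. Yield depends on your antibodies, so test at 1:4, 1:20, 1:100 and 1:500 alongside a non-transgenic brain. Keep the strongest that dilute in parallel with your current control.
3. Pool enough for two years, mixing while dispensing because it's a suspension. Snap-freeze single-use aliquots in low-binding tubes, store at −80 °C and check that thawed first and last aliquots agree. Dilute on the day to give high and low controls.
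4. Bridge once over three to five plates, then chart the values for drift.

If the extracts are weak, sonicate the TBS pellets, clarify gently and titrate the released material. It will be richer in fibril fragments, but can still monitor plate performance. The other fallback is synthetic Aβ protofibrils spiked into wild-type extract, which saves transgenic tissue but needs a freeze-thaw and storage check.

Your 14% CV is reasonable for this assay, so I'd leave the ELISA protocol alone. Just reserve some of the current batch now for the final bridge.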